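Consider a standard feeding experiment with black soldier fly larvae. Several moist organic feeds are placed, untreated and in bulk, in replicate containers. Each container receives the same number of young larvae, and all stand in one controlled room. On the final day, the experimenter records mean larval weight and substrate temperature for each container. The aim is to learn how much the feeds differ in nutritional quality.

The usual analysis compares final weights and takes similar final temperatures as proof of equal conditions. Its flaw is that weight accumulates over every day, while the thermometer describes only one.

Start with the heat balance. A core warms whenever microbes and larvae release heat faster than it escapes. Their activity depends on the feed, so one substrate may peak early and another late. A falling curve can meet a rising one at harvest after being more than 20 °C above it. Each day's growth depends on both food and temperature, and the procedure follows from this.

1. Because the endpoint cannot reveal the path, measure every core at least daily from setup. Include pH, which can also diverge. Because larvae move, record edge temperatures and where they cluster.
2. Because final weight hides when growth changed, weigh samples daily. Growth in percent per day is 100 × ln(W₂ / W₁) / d, where W₁ and W₂ are successive weights taken d days apart.
3. Because schedules matter, overlay temperature, pH and growth, and compare peak temperature, timing and duration. Test diet by time, treating containers as repeatedly measured units.
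4. Because injury can outlast a peak, look for slowing during and after it, and count survivors. Tally time above several thresholds, since lethal ambient limits do not translate directly to cores.
5. Because diet drives the heating, report a combined effect of feed and conditions wherever histories differ. With only one hot diet, regression cannot reliably divide it.
6. To divide it experimentally, run each feed with and without cooling at fixed ration, moisture and density. Provided the cooled curves agree, a reduced weight gap points to heat.

This reasoning does not give the size of the effect on weight, which remains uncertain. Heating varies with batch size, depth and aeration, and the concern fades if your measured curves stay together.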